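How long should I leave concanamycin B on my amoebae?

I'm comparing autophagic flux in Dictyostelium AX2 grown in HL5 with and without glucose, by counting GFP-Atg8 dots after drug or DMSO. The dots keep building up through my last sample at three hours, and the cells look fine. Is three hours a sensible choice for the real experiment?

Best answer: Wild type alone cannot tell you, because the drug can add dots unrelated to autophagy even in healthy cells. Repeat your time course in both media, including an atg1 knockout with the same reporter. At each time, subtract each strain's mean DMSO count from its mean drug count. Your shortest usable exposure is when lysosomes are impaired and the AX2 difference is reliably positive. Your ceiling is when the knockout's difference departs from zero. Choose and verify one time between them for both media, even if the block is still partial.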